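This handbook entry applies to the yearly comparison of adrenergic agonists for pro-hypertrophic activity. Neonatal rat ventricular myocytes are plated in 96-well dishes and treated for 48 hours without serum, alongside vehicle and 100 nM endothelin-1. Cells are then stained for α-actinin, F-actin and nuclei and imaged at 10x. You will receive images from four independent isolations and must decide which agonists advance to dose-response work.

Rank the agonists by fiber area as usual. That readout can miss moderate actives in human iPSC-derived cardiomyocytes, where negative calls need transcript measurements. These are neonatal rat cells, whose fiber area tracks hypertrophic gene expression, so the images suit the decision.

1. Check focus and nuclear counts, because blur and toxicity distort area measurements.
2. Select α-actinin-positive cells, so that fibroblasts do not contribute to the F-actin signal.
3. Measure fiber area and intensity per myocyte with fixed settings, so that wells remain comparable.
4. Divide each treatment mean by its plate's vehicle mean to allow for staining differences between runs.
5. Confirm that endothelin-1 increased fiber area, which shows that the preparation responds. Expect a gain of roughly half, although whole-cell area may change less clearly.
6. Average wells within each isolation and compare treatments with vehicle across isolations, since wells from one preparation are not independent.
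7. Advance agonists with reproducible increases and repeat borderline ones, because a wide interval settles nothing. Consistently flat agonists can be set aside at this dose.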